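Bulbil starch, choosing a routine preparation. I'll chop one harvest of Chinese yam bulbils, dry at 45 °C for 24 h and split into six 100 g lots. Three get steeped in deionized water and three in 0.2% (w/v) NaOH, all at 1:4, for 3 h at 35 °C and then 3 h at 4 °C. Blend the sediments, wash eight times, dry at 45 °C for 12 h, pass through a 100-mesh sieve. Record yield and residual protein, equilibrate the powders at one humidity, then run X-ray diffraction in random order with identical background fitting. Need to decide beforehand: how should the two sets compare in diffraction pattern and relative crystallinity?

The diffraction pattern comes from the packing of amylopectin double helices inside the granules, so the steep would have to disturb that packing to change it. Alkali can do this by ionising hydroxyl groups and swelling the granules. However, 0.2% NaOH is only 0.05 M, and the tissue will neutralise some of it. Cold gelatinisation generally needs several times that concentration, and 35 °C is far below the gelatinisation temperature of yam starch. Your treatment should mainly loosen protein and mucilage, perhaps with slight surface damage and amylose leaching.

Removing that amorphous material could raise the apparent crystallinity without changing the crystallites. The effect should be small, though. As a rough example, removing three percentage points of protein from a powder that is 30% crystalline adds only about one point, which is comparable to the uncertainty of the fitting. Eight washes should narrow the purity gap further, and your protein measurements will show how much remains.

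Drying and hydration can also alter starch peaks, but 45 °C is mild, both sets share the same drying history, and you are equilibrating them at one humidity. Neither is likely to separate the groups.

I would therefore expect the same diffraction type and very similar relative crystallinity in both sets, roughly within one or two percentage points, with no dependable direction to the difference. The pattern will most likely be C-type, with peaks near 15°, 17° and 23° 2θ and a weak one near 5.6° using copper radiation, although the balance of A and B character depends on your cultivar. Choose the routine preparation on yield and residual protein, using NaOH if it gives usefully cleaner or more plentiful starch and water if it does not.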